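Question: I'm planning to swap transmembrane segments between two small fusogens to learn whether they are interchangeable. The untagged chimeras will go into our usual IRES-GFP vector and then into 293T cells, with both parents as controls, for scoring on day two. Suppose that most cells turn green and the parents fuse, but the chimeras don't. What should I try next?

Best answer: Most people would blame transfection, but a mostly green well disposes of that.

Look instead at the fact that possibly weakened proteins share their construct with something else. An arrangement that is harmless to a robust protein can leave a marginal one undetectable, while the marker carries on as normal. Your chimeras might retain some activity, and you would wrongly decide that each segment works only in its own parent.

An IRES-GFP cassette can do this to weak fusogens even when they're untagged. Nobody knows why, though reduced expression of the upstream gene is one possibility. So first reclone each chimera and both parents alone on their transcripts, still untagged, in one backbone. Stain nuclei and F-actin at 18 and 48 hours, with empty vector for background and GFP in separate wells. Base your calls on that experiment. Don't start by adding an epitope to the reporter constructs, because a tag can itself impair a weak fusogen and leave you with two possible artefacts.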